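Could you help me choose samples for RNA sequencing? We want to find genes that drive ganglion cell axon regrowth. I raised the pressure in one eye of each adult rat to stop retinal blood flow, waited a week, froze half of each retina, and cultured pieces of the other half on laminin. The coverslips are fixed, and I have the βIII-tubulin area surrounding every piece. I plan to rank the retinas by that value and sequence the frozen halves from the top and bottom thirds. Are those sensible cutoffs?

Ischemia makes more Müller cells and astrocytes migrate out of explants, and some of them express βIII-tubulin. Your top third could therefore be the retinas with the most mobile glia, and your gene list could describe a glial response. Rebuild the ranking before choosing cutoffs.

1. Restain the coverslips for the glial marker GFAP and for nuclei, then image all the way around equally sized pieces.
2. With sample identities hidden, count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the tissue edge. The GFAP check matters most, because glial processes can reach that line and often show no nucleus.
3. Inspect overlaps in confocal sections. Erasing all GFAP-positive pixels would also erase axons growing along glia.
4. Average about five to eight attached pieces per retina, compare each injured retina with its fellow eye, and rank on that difference.

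Also record GFAP-positive area outside each piece divided by the area of the piece. If it rises along with axon counts, your candidate genes could still reflect either process.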